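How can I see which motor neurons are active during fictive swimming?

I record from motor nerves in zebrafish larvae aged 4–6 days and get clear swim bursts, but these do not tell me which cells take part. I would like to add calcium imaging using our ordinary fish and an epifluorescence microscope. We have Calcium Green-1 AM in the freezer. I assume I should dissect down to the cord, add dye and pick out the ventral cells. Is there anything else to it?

Calcium movies show whichever cells have trapped the indicator, so delivery decides whose activity you measure. Opening the cord may load ventral interneurons that also fire during swims, and may cut the nerves you record. Instead, remove just the skin and let the undamaged muscle sit in dye for one full hour. Motor axons are the likely entry route, and shorter soaks may give faint somata.

Make a stock of 50 µg dye in 20 µL Pluronic F-127:DMSO (1:4), then dilute it fiftyfold in Ringer's. Peel both midbody flanks under 0.02% tricaine and apply the dye, shielded from light. Afterward, rinse thoroughly, immobilize with 0.1 mM α-bungarotoxin and wash away the tricaine.

Acquire at about 20 Hz alongside your nerve recording. After background subtraction, use ΔF/F = (F − F0)/F0, averaging ten quiet frames for F0. Try a 10% threshold, provided it clears your noise.

Over four-fifths of local motor neurons should label, and around one labeled cell in twenty will be something else. Sensory neurons load little. These estimates rest on sparse evidence with Rhod-2 AM as a stand-in, so check its overlap with a GFP motor neuron reporter if you can. Use genetic labeling if every identity must be certain.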